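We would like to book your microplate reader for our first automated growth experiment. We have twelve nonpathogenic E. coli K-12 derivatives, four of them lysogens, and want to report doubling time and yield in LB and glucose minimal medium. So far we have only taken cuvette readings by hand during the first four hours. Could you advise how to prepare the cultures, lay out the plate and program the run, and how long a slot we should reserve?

Please reserve 48 hours for the first run, plus an hour for setup. LB cultures usually plateau within 12 to 16 hours, but minimal cultures can need 24 or more. Plan on three runs from independent colonies, shortening the later slots to no less than 24 hours if the first curves allow.

Grow each strain from a fresh colony in the medium it will be tested in, allowing a full day for M9 with 0.2% glucose. Check the genotypes first, because many K-12 derivatives need thiamine or amino acids. Dilute into warm medium to a common cuvette OD600 of about 0.01. If any lysogen carries a temperature-sensitive repressor such as cI857, grow all the strains at 30 °C throughout. Otherwise, use 37 °C.

Use a clear, flat-bottomed 96-well plate with 150 µl per well, and fill the outer wells with sterile water to limit evaporation. The inner 60 hold twelve strains in two media in duplicate, plus six blanks per medium. Shuffle positions between runs, and pipette carefully, since phage from the lysogens can infect sensitive neighbours. If you want more replicate wells, run one plate per medium.

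Program OD600 readings every five minutes, with continuous orbital shaking in between. Preheat the reader and, if the option is available, keep the lid a degree or two warmer to prevent condensation. A clear, gas-permeable seal is a good alternative if wells dry down.

For doubling time, subtract the blanks and fit the natural log of OD against time over the early straight section, roughly 0.02 to 0.1 on the reader. Report yield as the blank-corrected plateau OD, calibrated against a dilution series of a dense culture, because readings become nonlinear and differ from cuvette values.

Since you have only seen the first four hours, expect some new features. LB curves normally bend as preferred nutrients run out, while a dip confined to lysogens may reflect prophage induction. If that happens, report both peak and final OD. Check which prophages yours carry, because the O104:H4 outbreak Stx2a phage and close relatives can allow normal growth in plain LB, then cause a crash early in stationary phase. Toxin-deleted versions may do so too. Before blaming a lysogen's low yield on metabolism, compare phage-to-chromosome copy ratios by qPCR in an exponential starter and the final culture for each medium. A large rise with falling OD supports induction.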